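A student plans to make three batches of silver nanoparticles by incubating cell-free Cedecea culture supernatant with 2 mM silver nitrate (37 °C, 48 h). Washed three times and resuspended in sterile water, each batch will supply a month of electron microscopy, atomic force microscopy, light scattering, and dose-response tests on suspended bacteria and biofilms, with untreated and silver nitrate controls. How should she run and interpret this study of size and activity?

Particles grown in culture supernatant carry a coat of biomolecules that largely survives washing. Could they still merge or dissolve over a month? Salt-free water preserves their repulsion, the coat hinders contact, and dissolution near neutral pH is slow, so drift is unlikely to shift a twofold dilution endpoint. Her light scattering would also reveal substantial clumping.

She should keep the stocks cold and dark and proceed, treating the batches as three replicates. Electron microscopy gives core diameter, atomic force microscopy gives height, and light scattering gives a larger, hydrated diameter. She can report these alongside inhibitory concentrations and biofilm reductions, comparing with silver nitrate at equal silver mass.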